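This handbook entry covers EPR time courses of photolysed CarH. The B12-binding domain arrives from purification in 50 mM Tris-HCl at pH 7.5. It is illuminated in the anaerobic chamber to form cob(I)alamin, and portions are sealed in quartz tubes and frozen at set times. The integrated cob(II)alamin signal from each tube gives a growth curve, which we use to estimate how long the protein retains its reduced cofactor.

1. Prepare a phosphate series as well as a Tris series. Tris hastens the conversion of CarH-bound Co(I) to Co(II), so even a perfectly repeatable Tris curve underestimates the achievable lifetime.
2. Desalt thoroughly into 50 mM sodium phosphate and 100 mM NaCl, pH 7.5, as a starting recipe. Diluting tenfold would carry over 5 mM Tris.
3. Match pH, ionic strength, temperature, degassing and illumination, so that differences can be assigned to the buffer.
4. Record all tubes with identical, non-saturating settings. Co(I) is EPR-silent, so check that 388 nm absorbance falls as Co(II) grows.
5. Look for a superoxo signal, which indicates air. Persistent Co(II) argues against a substantial leak but cannot exclude traces.
6. Fit exponential growth to S(t) = S∞ + ΔS·exp(−kt), with ΔS negative. The half-life is ln(2)/k.
7. If the series differ, add Tris back. A rate rising with concentration implicates it, though the mechanism is unsettled.
8. Record the buffer, concentration, pH and temperature with each half-life. Treat the phosphate figure as a lower bound, since phosphate is only presumed more inert.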